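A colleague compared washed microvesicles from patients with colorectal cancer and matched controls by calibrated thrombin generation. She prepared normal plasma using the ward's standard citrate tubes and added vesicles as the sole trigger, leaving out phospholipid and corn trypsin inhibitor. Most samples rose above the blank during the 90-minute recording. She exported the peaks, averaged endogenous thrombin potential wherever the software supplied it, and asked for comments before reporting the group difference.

The two omissions were right, but rising above the blank does not make a sample measurable. Tissue factor pathway inhibitor (TFPI) was still active, and it leaves weak samples with delayed, poorly reproducible curves. Any that failed to return to baseline have overstated peaks, because the alpha-2-macroglobulin correction is missing. They also lack a thrombin potential, so her averages would favour the stronger samples, particularly among controls.

She should inspect the curve tails and repeat both groups with TFPI blocked. This means incubating the plasma, including that for calibrators, with inhibitory anti-human TFPI antibodies for 15 minutes at 37°C. She should start at 100 µg/mL and titrate against weak controls and blanks.

The pool also needs attention, since removing this brake can expose background activation from the tubes. She should use low-contact-activation tubes, such as Sarstedt Monovette 0.106 M, and discard the first. Evidence on tubes is less direct, so the ward's could be tested too. Once treated blanks stay flat for 90 minutes and control curves finish, she can compare peaks across all participants.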